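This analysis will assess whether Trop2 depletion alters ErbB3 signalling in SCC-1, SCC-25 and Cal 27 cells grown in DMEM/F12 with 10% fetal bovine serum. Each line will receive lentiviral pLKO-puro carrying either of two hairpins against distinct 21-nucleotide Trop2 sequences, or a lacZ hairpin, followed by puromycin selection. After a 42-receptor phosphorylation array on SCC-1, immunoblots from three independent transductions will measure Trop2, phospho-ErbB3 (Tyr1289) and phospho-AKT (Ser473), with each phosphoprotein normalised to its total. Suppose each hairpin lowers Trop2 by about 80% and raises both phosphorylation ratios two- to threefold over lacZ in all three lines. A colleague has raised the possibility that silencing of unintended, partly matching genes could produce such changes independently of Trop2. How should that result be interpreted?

I'll start with where each hairpin can go. It is processed into a guide that cuts Trop2 mRNA, but it can also repress partly matching transcripts, mostly through its short seed sequence. For a single hairpin, the colleague's concern would be serious. Two distinct sequences, provided their seeds differ, have largely different unintended targets. Each would have to hit something that raises ErbB3 and AKT phosphorylation by a similar amount, and do so in all three lines. I find that much less likely than an effect of their known common target. The agreement between hairpins carries most of the weight, since one hairpin's off-target effect could recur across lines.

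Next I follow the cells through infection and selection. Virus, puromycin and the burden on the small-RNA machinery could all alter signalling, but the lacZ cells share them. The lacZ hairpin could have its own off-target effect, yet it would need to lower both ratios by half to two-thirds in every line. That seems unlikely, and a parental-cell lane would check it.

At the blot, I ask whether a ratio could rise simply because its denominator fell. Total ErbB3 and total AKT would both have to drop at least by half while their phosphorylated forms held steady. That is improbable and would be obvious in the bands already being measured.

I would interpret the result as good evidence that Trop2 depletion increases ErbB3 Tyr1289 and AKT Ser473 phosphorylation in these lines under these culture conditions, meaning that Trop2 normally restrains this signalling. Off-target silencing is an unlikely explanation, and rescue with hairpin-resistant Trop2 would strengthen an already reasonable conclusion. Whether the AKT increase runs through ErbB3 is a further question, which ErbB3 knockdown or blockade would answer.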